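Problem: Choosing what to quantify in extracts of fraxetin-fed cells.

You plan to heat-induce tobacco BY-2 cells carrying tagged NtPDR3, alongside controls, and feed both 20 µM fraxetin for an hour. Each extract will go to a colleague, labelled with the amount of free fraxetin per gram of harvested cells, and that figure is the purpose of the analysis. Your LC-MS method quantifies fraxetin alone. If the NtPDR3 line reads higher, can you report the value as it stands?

Yes. A higher reading is plausible in this system, and your method measures the quantity you need.

Trouble arises when that reading is used to decide which way a transporter works. BY-2 cells turn much of their fraxetin into stored glycosides. Cells expressing the exporter NtPDR3 can contain about fivefold less glycoside than controls while holding more free fraxetin, so they appear to be importing it. A question about direction therefore needs parent and conjugates measured in both cells and medium, with lower total retention pointing to export.

Your labels, however, state only how much free fraxetin the cells contained. The extra free compound is really there, whatever process sets its level. Adding the glycosides would give your colleague the wrong quantity, and analysing the medium would not change the figure.

Match cell density and heat treatment between the lines. Filter the cells, weigh them quickly and freeze them at once, then extract in acidified methanol and quantify against a fraxetin standard curve. Keep your existing method and report the result as free fraxetin per gram of cells.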